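Density-gradient preparations of mouse pancreatic stellate cells contain mesothelial cells alongside the expected fibroblasts, and inferring purity from the usual checks is unsafe. Both populations express Fabp4, Pdpn and Pdgfra RNA. The method also passes lipid-droplet, retinoid, EPCAM and CD45 checks, though that rests on readings unpaired with a mesothelial marker. The mesothelial share can reach roughly a third, a figure based on limited sequencing, while staining suggests less.

Measure mesothelium directly, and add SCA1 selection when sorting.

1. Seed 5.0 × 10^5 isolated cells per 35 mm dish in DMEM/F12 with 10% FCS and 1% antibiotics, plus an aliquot on chamber slides. Change the medium on days 2 and 4, and use the cells unpassaged on day 5.
2. On the day of use, fix the slides in 4% paraformaldehyde for 15 minutes and permeabilize in 0.4% Triton X-100 for 5 minutes.
3. Apply GPM6A (mesothelial) and SCA1 (fibroblast) antibodies overnight at 4°C, then secondaries for 2 hours at room temperature. Include a mesothelial positive control, and count both populations against all nuclei.
4. In single-cell RNA data, compare Msln and Upk1b against Sca1 and Dpt. These markers resolve mesothelial cells and fibroblasts, respectively, into separate populations.
5. For sorting, ice fresh isolates for 5 minutes and stain with anti-SCA1-PE and anti-F4/80-PECy5. Collect retinoid-positive (indo-1 violet channel), F4/80-negative, SCA1-positive cells. This is a workable way to select against mesothelium, though sorting may activate the cells.

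Mesothelium covers the pancreas and generally lacks EPCAM and CD45, so those contamination checks miss it. It may co-purify because its density resembles that of stellate cells, or a small carry-over may expand in culture. Measuring on the day of use works either way.

To check a sort in a different system, stain the sorted cells for GPM6A on the day of use and count positive cells against all nuclei.

This contamination occurs in modified Apte preparations from young female C57BL/6J mice, unpassaged at about day 5. Mesothelial content is untested in fresh or passaged cells, male or older mice, rats, humans and other isolation methods, so treat their purity as unknown until measured. SCA1 has no direct human equivalent for sorting.

By default, treat a mouse gradient preparation as mixed, measure mesothelial against fibroblast markers on the day of use, and include SCA1 in your sort.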